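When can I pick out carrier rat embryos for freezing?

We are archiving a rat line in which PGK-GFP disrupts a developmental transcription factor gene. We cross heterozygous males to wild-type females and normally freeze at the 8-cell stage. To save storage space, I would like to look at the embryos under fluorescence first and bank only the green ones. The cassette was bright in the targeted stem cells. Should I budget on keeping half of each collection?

A green embryo results from two events: it inherits the cassette, and it makes enough GFP to see by the time you look. Your budget covers only the first. Although PGK is called constitutive, its onset can follow the gene it sits in. In mice, PGK reporters become visible around the 8-cell stage at Pou5f1, but only in blastocysts at Sox2. If your gene starts late, you could discard nearly every carrier. If it starts early, waiting for blastocysts may be unnecessary.

1. Most importantly, find when rat embryos begin transcribing your host gene strongly. Ignore maternal RNA and trace expression. Use that stage as the provisional GFP onset.

2. Calculate the green fraction as p = t × d, with transmission t = 0.5 and d the fraction of carriers detectable. Set d near zero before onset and near one afterwards, allowing for dim carriers in between.

3. If you ever add an unlinked second reporter, time it from its own host. Expect pA(1 − pB) with only A, pB(1 − pA) with only B, pA × pB with both, and (1 − pA)(1 − pB) with neither.

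4. Measure d. Culture embryos individually beside known noncarriers, image them at successive stages, and genotype them. Sort at the earliest stage with clean separation, which may come after the first glimmer. If that is too late for your freezing protocol, bank them unsorted.

5. Confirm that about half are green. A shortfall suggests carriers in the dark pool. If you later use colour to sort knockouts, also immunostain both pools for the target protein.

The evidence is qualitative, from two mouse loci with different fluorophores and cassettes, so step 4 is essential in rats. Keep using carrier fathers, because carrier mothers may load eggs with GFP regardless of embryo genotype.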